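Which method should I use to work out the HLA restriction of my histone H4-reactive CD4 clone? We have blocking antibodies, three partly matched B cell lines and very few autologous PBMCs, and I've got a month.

Use antibody blocking to find the locus, then the B cell lines to find the allele. Save the autologous PBMCs for a final confirmation, as you shouldn't need them for mapping.

In week one, expand the clone on allogeneic feeders and get high-resolution class II typing of the donor and lines, including DRB3/4/5 and both DQ and DP chains. The clone itself can supply donor DNA.

In week two, test all three lines, using T cells rested 10–14 days since stimulation. Pulse the lines with 0.01–10 µM peptide for two hours, then wash three times, because human T cells express class II and can present free peptide to each other. Use an overlapping pool if the epitope is unmapped. Culture 20,000 T cells with 50,000 B cells in triplicate, and measure IFN-gamma, or the clone's best cytokine, at 24 hours.

Include T cells alone and each line unpulsed. All the lines contain H4, and dying cells release it, so a response without peptide could be endogenous presentation or alloreactivity. Healthy, well-washed cultures help keep that background down.

In week three, block a presenting line at a peptide dose giving a roughly half-maximal response, since saturating peptide can mask inhibition. Add anti-DR (L243), anti-DQ (SPV-L3), anti-DP (B7/21) or isotype, azide-free at 10–20 µg/ml, 30 minutes before the T cells, and leave it in. Your candidate is the donor allele at the blocked locus that presenting lines share and negative lines lack.

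Keep week four for ambiguities, most often DRB1 versus a linked DRB3/4/5 product, as L243 blocks both. Single-allele transfectants settle this best, and would be my first choice if a neighbour already has them. Otherwise, use extra typed lines that separate the candidates. Request either now. If none of your lines presents, do the blocking on autologous PBMCs and pursue the unshared alleles. I wouldn't count on making an autologous EBV line, which usually takes four to six weeks.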